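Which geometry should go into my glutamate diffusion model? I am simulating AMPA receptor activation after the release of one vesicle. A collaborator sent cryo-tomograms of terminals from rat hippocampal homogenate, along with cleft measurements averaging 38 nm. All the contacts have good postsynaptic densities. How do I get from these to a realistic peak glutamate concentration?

Revisit that height first, because once glutamate spreads across the gap, concentration scales roughly inversely with it. Isolated terminals with an open postsynaptic patch can measure around 40 nm versus 31 nm intact, even with convincing densities. That would lower your concentration by nearly a quarter. Ask your collaborator to trace the postsynaptic membranes and give sealed, open and uncertain means for each preparation. Sealed compartments should give about 32 nm. Use their mean if it agrees with intact synapses measured the same way. The effect is provisional, and this split tests it in your material.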